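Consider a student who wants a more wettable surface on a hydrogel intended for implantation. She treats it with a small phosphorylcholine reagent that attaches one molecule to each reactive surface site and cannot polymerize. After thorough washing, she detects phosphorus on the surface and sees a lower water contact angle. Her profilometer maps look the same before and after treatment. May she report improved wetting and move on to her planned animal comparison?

You will remember that better wetting can be bad news when zwitterionic chains grow unchecked from a gel. They can build a rough layer, micrometres deep, that worsens fibrosis, which is why we restrain them with sacrificial initiator. But look at her reagent. It adds single molecules, so there are no chains to overgrow, and her maps agree. The ordinary reading is correct: she attached a hydrophilic group and the surface became more hydrophilic. She should report that and begin comparing treated and untreated implants as planned.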